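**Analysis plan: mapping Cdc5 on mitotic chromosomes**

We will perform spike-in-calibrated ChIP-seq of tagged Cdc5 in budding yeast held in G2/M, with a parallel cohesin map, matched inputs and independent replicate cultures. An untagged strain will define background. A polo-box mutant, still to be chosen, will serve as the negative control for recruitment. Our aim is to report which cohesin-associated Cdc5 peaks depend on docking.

**1. Use W517F/V518A/L530A as the docking control.** This choice governs every later classification. The allele removes almost all Cdc5 from cohesin sites. The conventional phosphate-pincer allele, H641A/K643M, preserves approximately 50–70% of the signal, although recruitment is almost wholly due to polo-box binding of Scc1. Using it would make dependent peaks look largely independent, and deeper sequencing would not correct that.

**2. Supply wild-type Cdc5 until the experiment.** The triple mutant does not support growth. We will express it, tagged, from its native promoter, with endogenous CDC5 under galactose control. Cells will receive 2 µM α-factor for 3 hours, then YPD with α-factor for 30 minutes, before release into YPD with 80 µg/ml benomyl for 2–3 hours. Controls will be treated identically.

**3. Check soluble protein before making libraries.** The allele's strength is likelier to come from lost cleft contacts than from damage to the protein's fold or stability. If a Western blot shows wild-type levels, we will proceed, without treating that as proof of folding. If levels are low, we will examine W517F/H641A/K643M as a replacement and rest the interpretation on step 5.

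**4. Quantify retention at each peak.** After calibration, retention will be (mutant − untagged)/(wild type − untagged), reported with variation among cultures. The primary analysis will cover arm cohesin sites with clear wild-type enrichment. Subtelomeres will be reported separately, since signal persists there in W517F/V518A/L530A.

**5. Confirm with the kinase intact.** We will map wild-type Cdc5 in Scc1-S183A/S194A/S195A/S219A/S220A cells. These substitutions displace Cdc5, whereas changing Scc1's Cdk sites does not. If mutant Scc1 still occupies a site, loss of Cdc5 there will count as confirmation. If Scc1 occupancy falls, that site will be left unclassified.

**6. Assign peaks.** We will call a peak docking-dependent when both the triple mutant and the Scc1 mutant bring Cdc5 close to background while cohesin remains bound.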